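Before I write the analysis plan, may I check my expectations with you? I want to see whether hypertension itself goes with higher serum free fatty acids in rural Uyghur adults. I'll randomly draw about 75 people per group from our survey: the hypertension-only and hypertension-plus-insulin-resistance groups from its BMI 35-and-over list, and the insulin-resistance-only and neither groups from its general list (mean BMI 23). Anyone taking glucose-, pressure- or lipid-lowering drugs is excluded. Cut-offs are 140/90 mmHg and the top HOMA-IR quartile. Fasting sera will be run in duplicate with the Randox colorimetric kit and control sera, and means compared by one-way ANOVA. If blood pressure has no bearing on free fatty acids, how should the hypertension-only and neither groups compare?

What catches my eye is that the groups come from different lists. Everyone with hypertension alone will have a BMI of at least 35, while the neither group will average about 23. Is that enough to matter? It is a gap of at least 12 units, and it lines up with the very comparison you want. A larger fat mass releases more fatty acids overall, and fasting concentrations tend to be higher in severe obesity. Excluding the top HOMA-IR quartile may narrow the difference, but it won't make these people metabolically alike, since that cut-off leaves plenty of variation and only indirectly reflects insulin's control of lipolysis.

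So even if blood pressure has no bearing at all, I'd expect the hypertension-only group to have the higher mean. I can't say by how much, but with 75 per group, a difference of roughly half a standard deviation would usually reach significance, and it would look just like a hypertension effect. Duplicates and control sera can't help, because the assay would be measuring a real difference. Adjusting for BMI afterwards won't rescue it either, as the groups will barely overlap.

I'd change the sampling before writing the plan. Draw all four groups from the same list, or match them on BMI, age and sex, for instance by recruiting normotensive people from the 35-and-over list too. Then model hypertension and insulin resistance as separate factors, with BMI as a covariate.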